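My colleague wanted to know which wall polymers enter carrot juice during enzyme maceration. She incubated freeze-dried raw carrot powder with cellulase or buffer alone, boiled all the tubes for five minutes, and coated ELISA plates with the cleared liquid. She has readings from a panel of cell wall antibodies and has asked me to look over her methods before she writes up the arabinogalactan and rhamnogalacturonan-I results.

Those two readings may be much too low. Brief boiling can strip these signals from the liquid, probably because the glycans come down with attached proteins. Her buffer tubes were boiled too, so they cannot expose the loss.

I recommend repeating the digests, stopping them on ice, spinning and filtering them cold, and snap-freezing the liquid. The evidence comes from un-pretreated grasses, and carrot may differ, so she should also heat a spare set of buffer controls. Boiling is acceptable only for antibody groups whose heated and unheated readings match within replicate scatter.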